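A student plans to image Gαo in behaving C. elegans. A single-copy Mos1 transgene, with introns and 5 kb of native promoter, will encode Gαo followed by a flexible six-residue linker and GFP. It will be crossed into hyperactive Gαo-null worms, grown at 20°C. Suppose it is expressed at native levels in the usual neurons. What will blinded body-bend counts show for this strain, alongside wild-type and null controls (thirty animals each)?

The body-bend count depends on whether the fusion can carry a signal, so it helps to follow the protein from synthesis onwards. Expression is given as normal, which removes silencing and dosage as explanations. The N terminus is untouched, so it should still be myristoylated and palmitoylated, reach the membrane and probably bind Gβγ. The images could look entirely convincing.

The trouble comes at the receptor. An activated receptor engages Gα by taking the extreme C terminus, the end of the α5 helix, deep into a pocket on its cytoplasmic face. That contact triggers GDP release. In this construct, those last residues continue into a linker and a 27 kDa GFP. Six flexible residues do not restore the free end that normally sits buried in the pocket, so receptor-driven activation should be severely impaired. Most of the fusion will remain GDP-bound and fail to restrain neurotransmitter release.

Could enough activity survive by another route? Proteolysis might remove GFP, but it would need to regenerate essentially the native terminus in a substantial share of molecules, which is unlikely. Spontaneous nucleotide exchange or sequestration of Gβγ might soften the phenotype slightly, but neither replaces receptor signalling. The exchange factor RIC-8 also relies on the Gα C terminus, and the null background supplies no untagged protein.

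I would expect the transgenic worms to remain hyperactive, with body-bend counts close to the null and clearly above wild type, despite fluorescence in the right neurons. The student should instead insert GFP, with flexible linkers on both sides, into a tolerant internal loop of the helical domain, such as the αB–αC loop, leaving both termini intact. Testing that construct alongside an untagged single-copy transgene will show whether it rescues well enough for its images to represent working Gαo.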